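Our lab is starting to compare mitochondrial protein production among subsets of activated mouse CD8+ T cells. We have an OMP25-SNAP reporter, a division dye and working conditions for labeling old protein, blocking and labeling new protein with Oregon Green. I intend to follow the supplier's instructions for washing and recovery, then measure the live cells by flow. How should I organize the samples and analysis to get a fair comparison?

Take your synthesis reading before any warm recovery. During the usual half hour at 37°C, some activated T cells are already sending labeled mitochondria to lysosomes, and by about two hours they form a separate dim population. They would look like poor producers, and a uniform schedule cannot correct a loss that differs between subsets.

After 30 minutes in 5 µM dye at 37°C, wash two or three times in cold buffer, with five-minute spins at 4°C. Keep the cells on ice and acquire right away. They should be clearly brighter than tag-negative and freshly blocked controls. If they aren't, increase the washes or lower the dye concentration.

Treat warm incubation as a separate clearance experiment. Directly after labeling, give spare aliquots 20 nM bafilomycin A or vehicle, and sample after 30, 60 and 120 minutes at 37°C.

Within each division and old-label gate, subtract the time-matched tag-negative median from the reporter median. The initial value best estimates synthesis, though it includes earlier turnover. Later values divided by it give retention, and loss that bafilomycin reduces points to lysosomal clearance.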